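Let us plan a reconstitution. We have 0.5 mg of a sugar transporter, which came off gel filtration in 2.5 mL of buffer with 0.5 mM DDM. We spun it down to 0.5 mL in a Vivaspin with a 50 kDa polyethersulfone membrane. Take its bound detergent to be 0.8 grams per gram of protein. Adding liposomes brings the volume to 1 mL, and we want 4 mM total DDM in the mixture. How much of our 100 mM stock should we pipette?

The amount of detergent a concentrator holds back depends on the device and the starting concentration, and you cannot predict it by comparing micelle mass with the cutoff. DDM micelles weigh roughly 70 kDa, yet dilute DDM goes almost freely through our 50 kDa polyethersulfone unit. In 50 kDa regenerated cellulose, or 30 kDa polyethersulfone, it accumulates.

So begin by choosing an empirical concentration factor, cf, for your conditions. Zero means that the concentration stays unchanged, and one means complete retention. For DDM near 0.5 mM, use zero for our device and about 0.6 for those other two.

Next, calculate free detergent as initial × [1 + cf × (n − 1)], where n is the fold concentration. Our n is five, but with cf at zero we still have 0.5 mM, or 0.25 µmol in the retentate. Had you trusted the cutoff, you would have counted 1.25 µmol, and your mixture would end up about 1 mM short.

Now add the bound detergent, which stays with the protein in any device. We have 0.4 mg, and at 511 grams per mole that is 0.78 µmol. Our total is 1.03 µmol.

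The stock volume is (target × mixture volume − amount present) / (stock concentration − target). That gives (4 − 1.03)/96 mL, or about 31 µL.

Finally, check the factor, because these values rest on limited evidence. Spin buffer alone in the same way, assay the feed, retentate and filtrate, and confirm that the amounts balance. Your own cf is (final − initial) / [(n − 1) × initial]. Proton NMR against 1 mM DSS will do: compare integrals per proton, use the maltoside signal at 5.34 ppm, which is detectable above about 0.2 mM, and correct for dilution. Abundant protein, lipid or fouling may raise retention, so assay the real sample too when you can.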